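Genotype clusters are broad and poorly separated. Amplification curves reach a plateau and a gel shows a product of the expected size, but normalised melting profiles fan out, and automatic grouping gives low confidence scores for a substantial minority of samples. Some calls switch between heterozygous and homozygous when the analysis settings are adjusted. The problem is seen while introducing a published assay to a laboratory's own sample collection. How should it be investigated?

The likeliest cause is variation between DNA preparations, since salt, ethanol and EDTA carryover shift melting temperatures even when PCR looks normal. Inspect Cq values rather than plateaus, aiming for below 30 and within about three cycles, and see whether outliers track extraction batch or plate position.

Then run a dozen good and ambiguous samples in duplicate, as they are, diluted tenfold, and repurified into one buffer at equal concentration. Include sequenced controls for each genotype and a blank. If dilution or cleanup tightens the clusters, treat the collection likewise, using 10 to 20 ng per reaction. If duplicates disagree, check sealing, volumes and instrument calibration.

If clean controls also spread, the assay needs optimising for your reagents. Confirm that the dye is saturating, look for extra derivative peaks that a gel could miss, and try an annealing gradient and 1.5 to 3 mM magnesium.

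Reproducibly unusual samples should be sequenced using primers outside the amplicon, because your population may carry additional variants. One under a primer, sometimes even at its 5' end, can make that allele amplify poorly and push a heterozygote's curve toward the other allele's homozygote. If a primer site varies, move the primer and revalidate.

Set normalisation windows on the linear regions either side of the melt and fix the settings using controls. Treat calls that switch as unresolved. If separation remains poor, redesign to 50 to 100 bp or use a probe assay.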